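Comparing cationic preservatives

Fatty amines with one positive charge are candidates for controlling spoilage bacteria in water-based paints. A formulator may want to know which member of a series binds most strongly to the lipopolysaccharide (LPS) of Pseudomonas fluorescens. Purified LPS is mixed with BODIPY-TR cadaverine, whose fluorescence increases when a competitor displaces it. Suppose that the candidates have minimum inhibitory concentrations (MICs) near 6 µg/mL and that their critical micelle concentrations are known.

Most people would first run a broad dilution series and look for a plateau. With these amphiphiles, however, much of the response can appear by a quarter of the MIC, and fluorescence can decline from roughly twice the MIC. Released probe probably gathers in mixed amphiphile–LPS micelles and quenches itself. The decline can begin below the pure compound's critical micelle concentration, in clear wells, while LPS-free controls look normal.

Start instead with a twofold series ending at the MIC, here 0.75, 1.5, 3 and 6 µg/mL. This guide comes from limited experience with E. coli LPS, and the mechanism is unproven. For Pseudomonas LPS, first locate the peak by titrating one candidate to 24 µg/mL under the final assay conditions.

Express each reading F as 100 × (F − F0)/(Fref − F0), where F0 is the fluorescence of LPS plus probe and Fref is that with excess colistin added. Compare candidates at equal molarity where their curves ascend. Report declines beyond replicate error, but omit them from fits, and never equate the peak with saturation.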